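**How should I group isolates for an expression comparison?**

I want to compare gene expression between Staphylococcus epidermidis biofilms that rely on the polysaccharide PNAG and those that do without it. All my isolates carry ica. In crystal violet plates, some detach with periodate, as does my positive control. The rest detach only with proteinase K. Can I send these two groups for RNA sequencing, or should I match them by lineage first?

**Best answer:** Biofilms that need PNAG can survive periodate, even with a working positive control, and can need protein too. Your second group may therefore include PNAG-dependent isolates, blurring the comparison.

Before matching lineages, treat washed biofilms with PNAG-cleaving dispersin B at 20 µg/ml for 30 minutes at 30°C. Stain and compare with buffer wells. Put isolates that both enzymes reproducibly detach into a separate, mixed group.

Some labs never encounter this resistance, so repeat periodate on the same plates to see whether your original grouping holds.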